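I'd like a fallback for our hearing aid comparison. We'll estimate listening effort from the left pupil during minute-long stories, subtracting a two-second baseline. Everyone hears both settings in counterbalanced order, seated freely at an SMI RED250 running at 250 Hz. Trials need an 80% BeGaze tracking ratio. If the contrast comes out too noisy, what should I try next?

Most people would suspect fatigue of favouring one setting, but counterbalancing deals with that. I'd examine your reliance on a single pass mark. An index that makes allowance for innocent gaps will make the same allowance for malfunctions that resemble them.

To a camera, a lost pupil resembles a closed eye. Some accepted stories may therefore be fragments, corrected against almost empty baselines, and the scatter could make a helpful setting look useless.

SMI doesn't subtract blink time from its ratio, and apparently never rules a gap too long to be a blink. Your next move should be to rescreen the raw left-eye data, treating samples as valid only if they have a positive diameter and no blink label. Initially, demand 200 valid samples and no blink above 500 ms in each baseline. For stories, check coverage and reject any with a blink above 5,000 ms. Include spare stories now, because these rules may remove many trials.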